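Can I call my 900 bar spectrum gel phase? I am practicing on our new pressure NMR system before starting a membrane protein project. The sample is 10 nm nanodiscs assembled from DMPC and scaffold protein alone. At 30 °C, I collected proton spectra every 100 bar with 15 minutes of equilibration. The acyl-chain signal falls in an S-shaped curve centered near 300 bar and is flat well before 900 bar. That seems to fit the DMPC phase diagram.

Yes, you can label that spectrum mostly gel. The usual estimate for these discs is P ≈ s(T − Tm). With a slope of about 60 bar/°C and Tm near 25 °C, it puts the midpoint at about 300 bar, just where your curve turns.

The time to distrust that estimate is when a protein is embedded in the disc. Even one small barrel can postpone gelation by roughly 600 bar, and simulations suggest that its nearest two lipid shells remain largely disordered. With such a sample, 900 bar could be only halfway through the transition.

Your discs contain just lipid and scaffold, however. The scaffold wraps around the rim and is already part of what we mean by an empty disc, so there is no offset to add.

Go ahead and fit the sigmoid, report its inflection as the midpoint, and assign mostly fluid lipids below the transition and mostly gel above it. For routine confirmation, repeat at 35 °C and look for the inflection to move to around 600 bar.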